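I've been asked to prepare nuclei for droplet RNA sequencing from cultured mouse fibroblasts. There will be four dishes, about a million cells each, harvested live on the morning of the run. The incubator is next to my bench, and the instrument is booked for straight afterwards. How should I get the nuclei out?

RNA decay in transit is the obvious fear, but these samples go nowhere.

I do have to choose a treatment's strength, and past some point extra force reduces the useful product. A large excess of lysine hydrochloride, for instance, seems to quench the fixative glutaraldehyde more slowly than a moderate dose, probably because of its salt.

Frozen shrimp hepatopancreas is the warning for nuclei. Thawing already frees them, so Tween-20 can ruin them, probably by attacking exposed envelopes, and is best omitted. That requires cells that are already open. Mine will be alive, with intact membranes, so detergent has necessary work to do.

I'll use ordinary mild detergent lysis, about five minutes on ice, then wash, strain, count and load as usual.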